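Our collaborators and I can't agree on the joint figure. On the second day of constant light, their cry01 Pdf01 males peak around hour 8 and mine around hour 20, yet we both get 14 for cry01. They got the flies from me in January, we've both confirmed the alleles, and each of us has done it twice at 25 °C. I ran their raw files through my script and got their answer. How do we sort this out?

You may both be right, and my first suspect is the brightness of your constant light, with yours probably dimmer. Flies without CRY and PDF still sense light through their eyes, and can peak later than cry01 in dim light and earlier in bright light, while cry01 barely moves. Measure intensity at the tubes in both labs first, noting lamp type and ideally irradiance, since lux transfers poorly between spectra. Then compare fly age, rearing schedule, days in LD and any daily temperature swing from the lamps.

Before running anything, overlay both labs' actograms from loading onward. Peaks that gradually separate suggest drift, while a stable offset suggests different lighting or entraining cues. Because 8 and 20 are exactly 12 hours apart, also look for two bouts with different relative heights, which would make the same script pick opposite peaks. If so, score both.

Then have both labs entrain identically and release into roughly 30, 300 and 1,000 lux, with age-matched males, 32 per genotype per intensity, and a light and temperature logger beside the monitors. If phase follows intensity, you have your explanation. If it follows the lab, match lamps and exchange current stocks, although genetic divergence since January is less likely.

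For the figure, show each lab's profiles and individual phases separately, by measured intensity. Don't pool them, since the arithmetic mean is 14 and would erase the effect. You can both support a six-hour displacement from cry01 under your own lighting, but claim a general advance or delay only if its direction holds across intensities.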